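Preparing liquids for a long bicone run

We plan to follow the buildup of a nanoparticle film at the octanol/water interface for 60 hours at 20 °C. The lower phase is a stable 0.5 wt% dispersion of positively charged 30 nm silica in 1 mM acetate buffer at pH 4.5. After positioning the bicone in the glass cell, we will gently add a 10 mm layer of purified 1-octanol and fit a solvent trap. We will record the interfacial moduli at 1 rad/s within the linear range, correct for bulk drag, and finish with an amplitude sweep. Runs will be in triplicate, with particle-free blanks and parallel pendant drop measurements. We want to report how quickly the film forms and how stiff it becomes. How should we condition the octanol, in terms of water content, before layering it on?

Octanol takes up far more water than the alkanes commonly used with a bicone, roughly 4 to 5 wt% at saturation. A dry 10 mm layer could therefore absorb about 0.4 mm of your lower phase, and diffusion across that layer takes days. The interface would creep down relative to the bicone edge while the film forms, and the departing water could concentrate particles beneath it. Either effect could be mistaken for film ageing. The solvent trap cannot prevent this, and the blanks would probably miss it because they have no film to misalign. A pendant drop, with its very different volume ratio, would be affected differently again.

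Saturating with pure water solves that, but leaves a second exchange. At pH 4.5, nearly two thirds of your acetate is neutral acetic acid, which partitions appreciably into octanol. With comparable phase volumes, I would expect its loss to raise the pH by around 0.2 units. That may matter little for strongly cationic silica, but charge influences adsorption and packing, and the drift is easily avoided by saturating against buffer.

Transfer in the other direction is small, about half a gram of octanol per litre. However, octanol is surface active and may alter particle wetting, so its concentration should also be steady from the outset. Settling is little concern for stable 30 nm particles over 60 hours, and the trap should take care of evaporation.

I would use octanol fully equilibrated with your particle-free buffer at 20 °C. Stir it gently against a large excess, around ten volumes, for a day or two, then let both phases separate until completely clear. Use that octanol as the upper layer and the octanol-saturated buffer to prepare the dispersion, with the same liquids for the blanks and pendant drops. Keep them at 20 °C through storage and loading, since a temperature shift can release fine droplets that collect at the interface. I am confident this removes the main solvent contribution to the apparent formation rate and stiffness.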